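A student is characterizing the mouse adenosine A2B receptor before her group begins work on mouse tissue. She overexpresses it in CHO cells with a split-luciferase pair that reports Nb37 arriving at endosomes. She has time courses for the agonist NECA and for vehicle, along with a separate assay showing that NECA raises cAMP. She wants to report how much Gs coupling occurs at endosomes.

Calling her whole response Gs could credit Gs with a signal that largely depends on Gq/11.

**1. Why are her controls insufficient?**

A2B activates both families, and Nb37 responds to both. In HEK293 cells, Gq/11 can account for most of this receptor's endosomal Nb37 signal. Vehicle subtraction leaves that contribution intact, and a cAMP rise does not establish sensor specificity.

**2. How should she measure the Gs component?**

She should incubate half her cells with 1 µM YM-254890, a Gq/11 inhibitor, and half with matched 0.1% DMSO for 30 minutes at 37°C. Without washing, she records a 5-minute baseline, adds NECA or vehicle, and reads for 30 minutes. After dividing each well by its mean baseline, she subtracts vehicle from NECA within each half. The inhibited response is the Gs component, and the DMSO response minus that response estimates Gq/11.

**3. Can she assume the same proportions as in HEK293 cells?**

No. The evidence covers only two overexpressed receptors in that line, so she must compare her own paired traces. Crosstalk may also make the subtraction inexact.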